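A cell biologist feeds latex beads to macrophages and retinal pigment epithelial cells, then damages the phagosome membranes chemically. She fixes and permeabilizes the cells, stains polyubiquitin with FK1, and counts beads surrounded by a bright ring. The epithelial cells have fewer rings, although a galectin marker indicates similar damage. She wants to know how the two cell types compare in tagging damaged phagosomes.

The usual approach equates visible rings with tagged phagosomes, but visibility also depends on the surroundings.

Let R be mean rim intensity. FK1 binds cytosolic polyubiquitin too, giving an adjacent mean B and standard deviation s. A ring is recognizable when its excess outweighs those fluctuations, so:

contrast = (R − B) / s.

Raising B or s can therefore lower counts despite equal tagging and damage. At identical, unsaturated settings, ask whether the macrophages' excess would show against epithelial cytosol. If damaged and undamaged controls separate clearly in each type, count intact cells.

Otherwise, if background is responsible, remove it. Break both cell types gently in cold, isotonic, detergent-free buffer containing protease and deubiquitinase inhibitors. Pellet nuclei, spin the postnuclear supernatant onto coated coverslips, then fix and stain. Count at least 100 membrane-marked phagosomes per replicate, thresholding on undamaged ones. Those should remain negative, and macrophage scores should survive isolation. A closing gap suggests masking.

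Verify this yourself, since bead masking is untested. Legionella vacuoles usually score well intact in mouse marrow macrophages and U937 cells, although labs disagree about U937.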